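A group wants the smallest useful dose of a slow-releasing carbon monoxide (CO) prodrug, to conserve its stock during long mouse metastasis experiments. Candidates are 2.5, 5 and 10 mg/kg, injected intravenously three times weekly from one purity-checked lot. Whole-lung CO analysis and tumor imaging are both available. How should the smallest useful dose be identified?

Variable potency is a natural concern, but the single checked lot removes it. Notice instead that one available assay counts new material together with old. The larger the standing stock, the less an input alters it. Thus trypanosomes incorporate labeled acetate into fatty acids without visible carbon-13 enrichment, probably because so much unlabeled fat is present.

Here the standing stock is CO made by the mouse. It probably conceals small deliveries, so the lowest dose that visibly raises lung CO may be well above the lowest that works.

A tissue CO increase should therefore not be required. Establish tolerability, then test each candidate against its CO-depleted product in about six tumor-bearing mice per group, imaging weekly for two to four weeks. Decide beforehand how much slowing matters, and keep the lowest tolerated dose that achieves it with a 95% interval excluding zero.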